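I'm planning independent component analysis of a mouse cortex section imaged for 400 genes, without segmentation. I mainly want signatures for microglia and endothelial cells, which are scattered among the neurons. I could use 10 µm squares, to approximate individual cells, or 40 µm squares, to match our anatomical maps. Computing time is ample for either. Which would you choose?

The trade is between purity and counts per observation. Unmixing methods tolerate blended observations, but depend on seeing a source's features change in concert. Purity bought by shrinking the sample can erase that pattern.

Your smaller squares would typically sample only part of a cell, which probably explains their tendency to produce one-gene components. They might look clean, because each holds so little tissue, while the signatures you want could disintegrate.

Take 40 µm, at which both cell types still come through with multiple markers. Check it against 10, 20, 30, 60 and 90 µm by tallying, per component, the genes loading three or more standard deviations from the mean. Find where tallies of one become abruptly commoner as the bins shrink, and keep well above that width. Then locate your cells from component weights, since clusters may represent whole neighborhoods.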